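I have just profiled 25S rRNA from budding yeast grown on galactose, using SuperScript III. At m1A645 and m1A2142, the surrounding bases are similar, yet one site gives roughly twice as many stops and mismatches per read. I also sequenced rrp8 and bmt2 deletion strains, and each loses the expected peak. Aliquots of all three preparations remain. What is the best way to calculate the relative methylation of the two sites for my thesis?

Take the ratio from LC-MS of those aliquots. Your twofold signal difference could occur with identical occupancies, because SuperScript III can copy m1A correctly more often at one site despite similar surroundings. The deletions confirm identity but cannot reveal how much methylation goes unseen.

1. Calculate s = a + (1 − a)m, where a is the fraction of reads covering the 3′ neighbour that end there and m is the site's mismatch fraction. Correct for deletion background. Assuming equal cDNA recovery, report s to 100% and leave the sites unranked.

2. Digest purified 25S rRNA from each aliquot and quantify nucleosides using an isotope-labelled internal standard. Multiply m1A/A by the adenosines per molecule.

3. Read position 2142 from the rrp8 deletion and position 645 from the bmt2 deletion. Confirm that they sum to wild type, allowing about 10% error, then take their ratio.

4. Divide each s by its occupancy to check detection yourself, since evidence on unequal detection is slim. Each value holds only for that site and protocol, and short synthetic templates may not reproduce it.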